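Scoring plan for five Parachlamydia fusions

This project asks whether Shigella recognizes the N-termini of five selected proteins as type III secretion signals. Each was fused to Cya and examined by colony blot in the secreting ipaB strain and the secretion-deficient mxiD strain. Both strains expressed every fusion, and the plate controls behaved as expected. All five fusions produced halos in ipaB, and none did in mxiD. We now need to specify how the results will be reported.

We will score these fusions directly from the colony blots. Liquid-culture retesting, judged against expression, is needed whenever a fusion lacks an ipaB-specific halo, because plates can miss real secretion. Here every candidate has such a halo, so none requires that step.

All five will be recorded as "signal", with the colony blot named as the evidence. Their expression without halos in mxiD supports dependence on the type III apparatus. The conclusion will be limited to recognition by Shigella, since delivery into the natural host requires separate evidence.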